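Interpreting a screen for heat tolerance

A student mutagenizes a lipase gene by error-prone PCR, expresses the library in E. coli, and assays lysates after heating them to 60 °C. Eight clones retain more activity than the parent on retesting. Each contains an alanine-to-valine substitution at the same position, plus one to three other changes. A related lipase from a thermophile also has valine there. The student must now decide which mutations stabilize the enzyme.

The decision requires knowing what the library contained before screening. The student should spread some of the saved library on plates that select only for the plasmid, pick about four colonies without regard to activity, and sequence them.

Comparison with the template is inadequate because a Sanger read can overlook variants below roughly 15–20%. A bottleneck in amplification or cloning can make such a variant the ancestor of most of the library. Its descendants gain different mutations, so eight distinct winners may all have inherited valine without benefiting from it. The match to the thermophile does not exclude this. How often libraries are skewed in this way is not well established, so each needs its own check.

If valine occurs in the random colonies, it is probable background, and the other substitutions take priority. If it is absent, it is unlikely to dominate the library, although claiming enrichment requires more clones. In either case, the student should introduce valine and each candidate separately into a clonally purified, verified parent and repeat the heat assay in fresh cells.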